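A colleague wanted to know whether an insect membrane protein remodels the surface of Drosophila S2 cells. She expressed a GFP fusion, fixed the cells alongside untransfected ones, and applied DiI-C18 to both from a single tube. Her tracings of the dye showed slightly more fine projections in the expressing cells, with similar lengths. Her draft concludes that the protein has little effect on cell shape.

The conclusion is premature, because equal treatment does not guarantee equal visibility. Membrane proteins can induce very thin tubules that DiI fills incompletely. Ordinary projections in the controls could be recorded in full while induced ones are truncated or missed. This behavior is known only qualitatively, for one four-transmembrane protein, so she should test whether it applies here.

She can retrace her expressing cells in GFP without looking at the dye. Detection is the DiI count divided by the GFP count, and coverage is DiI length divided by GFP length for matched projections. A shortfall from one beyond repeat-tracing error disqualifies the stain.

The revised comparison should then use GFP throughout, with controls carrying a GFP-tagged surface membrane protein that induces no tubules. Red fusions with NBD-C6-sphingomyelin, which labels tips more fully, are another option to validate.

Whichever label she chooses, she must also compare tag-based counts and lengths live and fixed in both groups. Fixative can eliminate something like half of such projections. If either measure decreases, the final measurements belong in living cells.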